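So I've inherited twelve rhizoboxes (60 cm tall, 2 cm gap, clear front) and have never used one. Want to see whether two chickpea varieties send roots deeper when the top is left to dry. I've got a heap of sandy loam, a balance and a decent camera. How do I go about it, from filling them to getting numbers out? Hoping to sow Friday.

Run two varieties by two watering treatments, with three boxes each. That will only reveal large differences, so plan on a repeat.

1. Air dry the soil, sieve to 2 to 4 mm and mix in fertiliser. Find its water holding capacity by soaking a potful, draining for two days, weighing, drying and reweighing.
2. Moisten to about 75% of that. Pack weighed 5 cm layers to 1.3 g dry soil per cm³, roughening between layers so roots cross easily. Weigh each box.
3. Start germinating seeds on Wednesday. On Friday, sow one per box, 3 cm deep against the window.
4. Cover windows with foil and lean boxes 30° from vertical, window downwards, in three randomised blocks.
5. After emergence, stop watering half, so they dry from the top. Water the rest back to starting weight three times weekly.
6. Mark the deepest tip at each weighing and photograph with a ruler from a fixed position, lighting from the sides to avoid glare.
7. Harvest when the first roots reach the bottom, possibly within three weeks. Slice into 10 cm layers, sample moisture, then wash, dry and weigh roots and shoots.

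Trace the photos in SmartRoot, then compare descent rate and the share of roots below 30 cm. The variety by watering interaction tests whether they respond differently. Call any difference a response to soil drying, since sandy loam also hardens as it dries, which can itself slow and thicken roots.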